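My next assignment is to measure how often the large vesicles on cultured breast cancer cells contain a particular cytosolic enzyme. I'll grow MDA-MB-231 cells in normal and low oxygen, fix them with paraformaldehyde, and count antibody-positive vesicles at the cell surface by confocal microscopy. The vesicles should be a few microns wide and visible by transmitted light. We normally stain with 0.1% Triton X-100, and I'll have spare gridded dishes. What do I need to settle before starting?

I need to know whether the vesicles will still be there after staining. On one stimulated macrophage line, large vesicles detach after fixation in as little as 0.01% SDS plus 0.004% Triton. That hasn't been established for cancer cells or for Triton alone, but it is reason enough to use my spare dishes. From final images only, I couldn't tell a lost vesicle from one that never formed.

First I'll fix three dishes in 4% paraformaldehyde in PBS, allowing 45 minutes at 37 °C. After a gentle rinse, I'll count vesicles by transmitted light on cells whose grid positions I record.

One dish will then get plain PBS, and another our normal Triton. The third will get the first alternative worth trying, 0.0015% SDS with 0.0006% Triton, for 8 minutes at room temperature. That takes 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton.

Everything afterward must match. I'll wash once with PBS, block with 5% bovine serum, wash, and apply the primary and then the secondary in PBS for an hour apiece. All of those solutions and rinses will be free of detergent, with no shaking and no stream directed at the cells. After mounting with DAPI, I'll recount the same cells by transmitted light and look for internal fluorescence on the confocal.

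If our Triton retains the vesicles, I'll keep it. If the dilute mixture retains more and labels their interiors, I'll change over. If the PBS dish loses just as many, I need gentler handling. Should the dilute mixture stain poorly, I'll try nudging the detergents up, staying well under the level that strips macrophages, comparing against isotype and no-detergent controls, and recounting each time.

Then I'll put both oxygen groups through the chosen procedure together and report the stained counts as the fewest positive vesicles those cells carried.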